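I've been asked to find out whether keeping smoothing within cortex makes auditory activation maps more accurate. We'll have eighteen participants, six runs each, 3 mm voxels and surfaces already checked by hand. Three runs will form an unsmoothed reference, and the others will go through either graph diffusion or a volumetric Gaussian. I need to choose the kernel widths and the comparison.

Most people would fret about segmentation errors, but the surfaces have been checked. My concern is that switching methods alters both where I average and how much, while I get just one agreement score back. When a score has a second route upward, whichever candidate takes that route looks better at the thing I care about. People inferring synapses meet this with mutual information: it also rewards one neuron predicting another's silence, so unconnected pairs can rank as strong excitatory links.

My second route is leaving the data closer to untouched. If this reference penalises blur, the gentler method gains, and I'd be announcing an anatomical benefit that a smaller Gaussian might deliver equally well.

So I can't rely on matching FWHM. At the same width, a graph cut at the cortical surfaces averages fewer voxels, and mine are about as thick as cortex. I'll run 3, 6, 9 and 12 mm for each method, plus no smoothing. On every participant's grid, including any resampling, I'll smooth repeated draws of unit-variance white noise and compute N = 1/output variance. Each graph setting gets a Gaussian with the same median grey matter N, checked against real residual variance because real noise is correlated. I'll credit anatomy only for an advantage at matched N. If nothing beats no smoothing, I'll write that the better method degraded agreement less.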